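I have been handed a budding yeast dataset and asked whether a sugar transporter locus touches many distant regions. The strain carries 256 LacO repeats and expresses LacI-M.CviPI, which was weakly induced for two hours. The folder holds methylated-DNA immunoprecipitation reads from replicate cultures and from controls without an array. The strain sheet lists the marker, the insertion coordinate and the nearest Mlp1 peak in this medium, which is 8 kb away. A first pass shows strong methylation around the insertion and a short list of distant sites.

Before I take a short list at face value, I need to know whether the array was free to find partners. An array within about 3 kb of a nuclear pore attachment site can miss most distant contacts, probably because anchored chromatin moves little. Its local methylation still looks healthy, so that signal cannot settle the question.

The strain sheet does settle it. The nearest Mlp1 peak is 8 kb away, within the 7–9 kb working range for broad discovery. I have no reason to rebuild the strain, and I will run the normal analysis.

I will count reads per nucleosome-depleted region and compare them with the enzyme-only controls. Gains need a log2 fold change above 0.7 and an adjusted P below 0.05. Those beyond 30 kb or on other chromosomes count as long-distance contacts.

If the list stays short, I will report that this viewpoint detects few distant partners under these conditions, giving the 8 kb spacing beside the count. Then I will choose a few pairs to confirm by targeted 3C.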